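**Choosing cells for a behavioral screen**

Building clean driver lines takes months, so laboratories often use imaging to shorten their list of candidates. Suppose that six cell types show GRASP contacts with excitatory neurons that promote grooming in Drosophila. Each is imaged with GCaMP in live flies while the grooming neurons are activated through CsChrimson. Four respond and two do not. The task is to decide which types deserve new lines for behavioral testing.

Most people would try more pulse patterns and then drop the silent pair. That risks discarding real partners, since inhibition can hide their responses under every pattern. Before shortening the list, expose the brain to 50 µM CGP54626 with 150-300 µM picrotoxin for 15 minutes, and stimulate again while recording from dendrites. Treat retinal-free flies alike, because removing inhibition makes even unconnected neurons active. Keep any candidate whose light-locked response is missing from those controls. Evidence for these doses is narrow, so test both concentrations and list still-silent cells as unresolved.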